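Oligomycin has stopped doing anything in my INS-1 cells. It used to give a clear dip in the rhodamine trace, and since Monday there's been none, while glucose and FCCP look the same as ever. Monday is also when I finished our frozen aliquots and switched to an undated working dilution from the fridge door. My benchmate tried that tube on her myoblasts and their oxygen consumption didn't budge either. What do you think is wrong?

The oligomycin in that fridge tube has almost certainly gone off, or was never at the concentration you expect. The problem began when you switched to it, it failed in a different assay on different cells, and your normal glucose and FCCP responses show that the cells and dye are working. Dilute oligomycin, especially in aqueous buffer, can degrade or be lost to the plastic.

Discard it and make a fresh stock from powder, at 5 to 10 mM in dry DMSO or ethanol. Freeze dated, single-use aliquots at minus 20 °C and dilute into buffer on the day. If you need to order more, borrow a recently working aliquot in the meantime.

Test it at your usual concentration, typically 1 to 2 µM, in your usual glucose, and the dip should return. In the unlikely event that it still fails, recheck the dilution and have your benchmate try the new stock too.

Flag the runs since Monday and repeat any measurements that depend on oligomycin. The glucose responses recorded before you added it should still be usable.

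Before reading the restored dip as hyperpolarization, check that fluorescence also falls in a nuclear region that mitochondria never enter, which tracks cytosolic dye. In glucose-stimulated INS-1 cells, oligomycin can dim the mitochondria themselves, lowering a whole-cell quench-mode trace with no change in potential.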